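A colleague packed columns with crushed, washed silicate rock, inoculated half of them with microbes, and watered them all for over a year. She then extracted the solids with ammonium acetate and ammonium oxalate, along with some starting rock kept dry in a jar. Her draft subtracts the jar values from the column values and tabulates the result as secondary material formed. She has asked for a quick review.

Freshly crushed rock, however well washed, can yield more to these reagents than the same rock after weathering. The likely cause, though not directly tested, is that leaching removes reactive fines and damaged surfaces. Her difference therefore equals new material minus lost extractability, and it can be negative even where precipitates formed. She should tabulate initial and final values side by side as acetate-extractable and oxalate-extractable pools. For the microbial effect, she should subtract the mean of the equally leached, uninoculated columns from the inoculated mean. That gives a relative effect, leaving absolute secondary formation unresolved.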